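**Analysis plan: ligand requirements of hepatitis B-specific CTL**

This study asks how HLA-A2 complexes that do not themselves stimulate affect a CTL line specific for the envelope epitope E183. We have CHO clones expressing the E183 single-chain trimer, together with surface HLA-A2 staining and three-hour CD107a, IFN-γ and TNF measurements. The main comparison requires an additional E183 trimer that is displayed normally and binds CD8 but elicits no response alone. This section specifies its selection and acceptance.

T cell activation persists when a ligand is only partly impaired, so most helix substitutions will not yield a silent control. We will therefore use V152E (mature heavy-chain numbering), which can abolish recognition by both E183-specific and unrelated TCRs. We will avoid the hotspot mutation K66A because it leaves residual E183 recognition and can reduce trimer expression despite peptide tethering.

As support is limited to two specificities, we will verify our own line. Acceptance requires all three readouts at untransfected-cell background, using stable clones with high HLA-A2 matched to wild type.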